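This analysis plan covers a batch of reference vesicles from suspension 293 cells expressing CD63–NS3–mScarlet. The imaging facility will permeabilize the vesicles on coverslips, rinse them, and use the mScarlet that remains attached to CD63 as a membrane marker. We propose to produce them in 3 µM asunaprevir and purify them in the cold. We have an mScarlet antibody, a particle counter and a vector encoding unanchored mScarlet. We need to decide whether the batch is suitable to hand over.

A hasty revision that removed asunaprevir would spoil this batch, because some mScarlet would be cut from its anchor and could wash away after permeabilization.

The inhibitor causes trouble when the goal is soluble cargo inside vesicles. Protein loaded under the drug remains almost entirely tethered after purification, and warming for up to 72 hours frees no appreciable amount. For that goal, production should be drug-free, since cleavage appears slow enough to allow both loading and release. Here the facility needs mScarlet attached to CD63, so we will proceed as proposed.

1. Transfect the cells and culture them at 37°C in serum-free medium containing 3 µM asunaprevir from the start.
2. Grow two small controls. A drug-free culture will show where released mScarlet runs, and a culture expressing unanchored mScarlet will measure passive loading.
3. Harvest at 48 hours. Isolate vesicles at 4°C by differential centrifugation, iodixanol flotation and a PBS wash.
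4. Count particles, then analyze the vesicles fresh or store aliquots at −80°C.
5. Blot cells and vesicles for mScarlet. Expect the fusion roughly 60 kDa above the free protein, depending on construct and glycosylation.
6. Calculate the tethered fraction as fusion signal divided by the sum of fusion and free signals. Also report fusion per particle, since an intact but sparse marker would be too dim.
7. Treat aliquots with proteinase K, with and without detergent. Protection of the mScarlet portion only when detergent is absent supports its location inside the vesicles.
8. Take an aliquot through the facility's permeabilization and rinses, and check that the fluorescence remains.

We will hand over the batch if it contains almost only fusion and stays bright enough to image. Evidence for stable tethering comes from Cre in one producer line, so we will also reblot an aliquot held for the length of an imaging session.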